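A fly physiologist would naturally assume that if feeding cholesterol gets an arrested larva to moult, cholesterol was what it lacked. Yet a generally weakened hormone pathway can manage one moult on extra raw material, probably through leftover enzyme activity, and then stall. Only later development distinguishes this from full rescue.

A parasitologist can be similarly misled by drug-treated Leishmania that keep out a dye marking dead cells. Their membranes are sound, but after some treatments most such cultures never regrow. In both cases, passing an easy test is taken as evidence of passing a harder one.

**Exercise.**

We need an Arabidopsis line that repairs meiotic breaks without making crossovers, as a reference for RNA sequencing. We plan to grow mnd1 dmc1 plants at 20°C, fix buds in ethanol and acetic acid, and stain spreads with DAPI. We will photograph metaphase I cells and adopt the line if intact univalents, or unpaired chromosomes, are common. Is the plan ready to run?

**Solution.** The line is being approved on its appearance partway through a process. Wherever the hardest demand comes later, such a test passes some eventual failures.

The univalent corresponds to the first moult or the excluded dye, and surviving the separation of sister chromatids corresponds to continued development or regrowth. A broken chromatid can look whole, probably because cohesion holds its pieces against its sister. The plan would therefore adopt a repair-defective reference.

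Change the deciding stage before starting. Intact-looking univalents can conceal damage until sisters part, so score anaphase II to early telophase II, keeping metaphase II separate. Collect roughly 50 or more such cells per genotype across several plants, including wild type and both single mutants. Expect nearly all double-mutant cells to contain fragments. Accept a line only if breaks demonstrably form, late fragmentation stays near the dmc1 level, and seeds per silique approach the low count of dmc1.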